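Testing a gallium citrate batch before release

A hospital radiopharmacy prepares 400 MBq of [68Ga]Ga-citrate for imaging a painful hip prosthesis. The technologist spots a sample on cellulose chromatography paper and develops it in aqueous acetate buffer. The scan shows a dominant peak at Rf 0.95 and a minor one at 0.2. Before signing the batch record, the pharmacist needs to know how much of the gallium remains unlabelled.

The pairing of cellulose with aqueous acetate is the detail that matters. Under these conditions, unlabelled gallium can appear at both observed positions, so the dominant peak may contain impurity. Purity is inflated by the free gallium percentage multiplied by the unknown fraction that migrates. Moving the integration limits cannot help.

The test should be repeated on iTLC-SG, using 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water. Free gallium then remains near Rf 0.1, while the citrate reaches about 0.9. Because laboratories report differing behaviour, first run product and generator eluate separately, requiring the eluate to give only a peak near the origin.

Divide the batch scan near Rf 0.5 and correct for background and decay. Purity is the product region's percentage of all strip counts, and customarily must exceed 95%.

A second iTLC-SG strip, developed in acid-citrate-dextrose solution A, gives colloid as the percentage left at the origin. The first strip should already include this impurity, so it is not subtracted again.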